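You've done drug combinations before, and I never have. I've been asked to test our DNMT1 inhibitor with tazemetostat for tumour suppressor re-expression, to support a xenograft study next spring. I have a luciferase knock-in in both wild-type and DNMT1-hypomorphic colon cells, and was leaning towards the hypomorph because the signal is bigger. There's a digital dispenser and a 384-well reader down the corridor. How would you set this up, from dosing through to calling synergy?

I'd use the wild-type cells, which better represent the tumour you'll treat. In a hypomorph with truncated DNMT1, tazemetostat alone can raise a reporter roughly tenfold without demethylating it, possibly because the remaining protein recruits repressors poorly. That would distort the synergy, since with intact DNMT1, demethylation generally has to come first. Keep the hypomorph as a comparator, and check tazemetostat alone in both lines.

Titrate each drug first, then dispense an 8 by 8 matrix, including zeros, in threefold steps. Centre your inhibitor on its EC50 and take tazemetostat up to about 5 µM. Start with 200 to 300 cells per well and treat for six days, renewing medium and drugs on day three, because both need cell division. Check that controls stay subconfluent. Randomise positions, equalise DMSO at 0.2% or less, fill edge wells with PBS and include a decitabine control. Run triplicates on three separate occasions.

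Normalise luciferase to a fluorescent viability readout in the same well. In SynergyFinder, score Bliss on responses scaled to a common maximum, since raw fold changes mislead. If tazemetostat is inactive alone, use highest single agent and report your inhibitor's EC50 shift. I'd call synergy for a reproducible excess above ten points across neighbouring doses with viability above roughly 70%.

Before the xenograft, confirm endogenous RNA and protein, promoter demethylation and H3K27me3 loss at exposures achievable in mice. Also try giving your inhibitor three days ahead, as that could decide the schedule.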